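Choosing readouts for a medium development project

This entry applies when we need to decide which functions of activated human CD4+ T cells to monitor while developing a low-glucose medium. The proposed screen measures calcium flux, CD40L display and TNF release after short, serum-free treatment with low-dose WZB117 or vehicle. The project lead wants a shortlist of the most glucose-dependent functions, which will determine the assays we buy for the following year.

1. Hold off ranking by drug sensitivity. In this format WZB117 reduces respiration from 1 µM but needs 100 µM to halt glycolysis, so the shortlist could favour functions that need respiration. Labs obtain differing results, so check our cells.
2. Measure baseline oxygen consumption and acidification with 1 mM glutamine and no glucose, serum or bicarbonate. Follow separate wells for 24 minutes after adding vehicle or 1, 5, 12.5, 25, 50 or 100 µM drug. This stage matters most, because it exposes effects unrelated to glucose import.
3. Supply glucose to 1 g/L, followed by 2-deoxyglucose to 4.5 g/L, to identify glycolytic acidification.
4. Accept only doses that largely suppress that acidification and preserve viability. Oxygen consumption must equal time-matched vehicle before glucose and be no lower afterwards. Confirm this under screening conditions, since medium and timing may matter. Other off-target effects remain possible.
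5. Rank functions at an accepted dose. If there is none, try glucose withdrawal and add-back, and postpone purchasing until independent evidence supports the shortlist.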